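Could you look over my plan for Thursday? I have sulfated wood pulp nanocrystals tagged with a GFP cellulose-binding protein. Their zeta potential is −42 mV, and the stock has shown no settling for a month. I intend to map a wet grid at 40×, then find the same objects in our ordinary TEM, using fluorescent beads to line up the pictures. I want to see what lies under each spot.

Change the deposition step by loading the crystals in 1% gelatin. Their charge stabilizes them in liquid, but they can still travel and bunch together while the grid dries, and beads cannot retrace each particle's path. Blend equal masses of sample and 2% gelatin, give the blend 15 minutes at 45 °C, cool, load and blot. Map straight away, then let the grid dry for TEM without rinsing or staining. Gelatin anchors separate, glowing crystals that the electron beam can still reveal. Check that each spot has the same neighbors in both views.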